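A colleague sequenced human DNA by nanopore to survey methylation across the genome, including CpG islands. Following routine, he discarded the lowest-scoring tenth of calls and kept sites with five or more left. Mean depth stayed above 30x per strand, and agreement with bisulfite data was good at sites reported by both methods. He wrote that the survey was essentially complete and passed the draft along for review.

Neither check establishes completeness. A healthy mean would be reassuring if discarded calls were scattered evenly, but certain sites lose nearly all of theirs. Something like one island site in ten can fall below the minimum at this depth. Those sites are also automatically absent from a comparison of shared positions.

The essential revision is a direct count. Keeping his genome-wide threshold and strand handling, he should identify sites that had at least five calls originally and fewer than five afterward. He should express these as a share of all sites within islands, each GC bin, and CpG-rich and CpG-poor promoters. Sites that never reached five belong in a separate tally. The one-in-ten figure has narrow support, and his own counts should replace it.

He should then redo the bisulfite comparison for three groups: lost sites, survivors that shed more than a tenth of their calls, and other survivors. If the lost group is largely unmethylated, as seems likely, the draft should warn that its averages may overstate methylation.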